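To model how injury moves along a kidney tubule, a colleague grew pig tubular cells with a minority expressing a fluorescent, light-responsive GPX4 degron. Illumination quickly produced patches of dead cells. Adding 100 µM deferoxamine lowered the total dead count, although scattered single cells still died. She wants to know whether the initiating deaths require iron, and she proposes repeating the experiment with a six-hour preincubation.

The most useful change is to switch chelators. Deferoxamine crosses membranes poorly and mainly captures extracellular iron. It can prevent spread while the initiating cells die, probably using their internal iron, and extra hours of exposure are unlikely to fix this. Her scattered dead cells may be exactly the ones she wants to study. I recommend the following repeat.

1. Dissolve membrane-permeable 2,2′-bipyridyl in DMSO at 15.6 mg/mL, which is 100 mM. Dilute it 1:1000 into medium for 100 µM, and give controls 0.1% DMSO.
2. Find out how long unilluminated cells tolerate it. If it is toxic, shorten the recording or reduce the dose.
3. Add it before the light and leave it in. A lead of 30–60 minutes is sensible, though not optimized.
4. Keep a separate 100 µM deferoxamine condition to ask whether spread needs extracellular iron.
5. Give other wells 3–5 µM ferrostatin-1 to corroborate ferroptosis, since bipyridyl binds other metals too. Add it before illumination, as later addition may save only neighbors.
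6. Record which cells express the construct before illuminating, because the fluorescent tag is destroyed with it.
7. Plot percent death against time separately for expressing cells and nonexpressing neighbors, and compare areas under the curves. A combined count makes blocked spread resemble partial rescue.
8. Confirm that GPX4 is still degraded during chelation, and illuminate cells carrying a construct without the degron to measure phototoxicity.

If bipyridyl protects the initiating cells, she has support for iron dependence even where deferoxamine fails. If deferoxamine protects only neighbors, that suggests spread needs extracellular iron, although the location is inferred from permeability.

This advice has a small evidence base, and not all laboratories see the same pattern. Running the two chelators together will show whether it applies to her tubular cells.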